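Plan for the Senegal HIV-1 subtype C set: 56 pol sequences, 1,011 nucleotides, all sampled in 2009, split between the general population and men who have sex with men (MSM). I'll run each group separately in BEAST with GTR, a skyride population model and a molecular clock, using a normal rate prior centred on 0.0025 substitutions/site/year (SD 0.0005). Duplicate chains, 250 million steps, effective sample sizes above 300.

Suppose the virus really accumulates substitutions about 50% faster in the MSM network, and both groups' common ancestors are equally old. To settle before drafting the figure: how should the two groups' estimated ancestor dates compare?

Sequence divergence measures rate multiplied by time. With every sample from 2009 and no other calibration, there is essentially no information to separate the two, so both runs will take their rate from the same prior, near 0.0025. Long chains and high effective sample sizes cannot supply the missing information.

At equal true ages, the MSM sequences will have accumulated about 1.5 times as much divergence from their ancestor, and BEAST will convert that into extra time. For illustration, if both ancestors date to 1989 and the prior suits the general population, the estimates would be roughly 1989 and 1979. The prior's 20% relative SD will make the intervals wide and probably overlapping, but will not remove the shift. A relaxed clock in each separate run would not fix it either.

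Comparing ages properly needs samples spanning several years or independent rates for each group, so the figure should label these dates as conditional on a shared rate. Expect the MSM ancestor to look falsely older, roughly 1.5 times as far back from 2009.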